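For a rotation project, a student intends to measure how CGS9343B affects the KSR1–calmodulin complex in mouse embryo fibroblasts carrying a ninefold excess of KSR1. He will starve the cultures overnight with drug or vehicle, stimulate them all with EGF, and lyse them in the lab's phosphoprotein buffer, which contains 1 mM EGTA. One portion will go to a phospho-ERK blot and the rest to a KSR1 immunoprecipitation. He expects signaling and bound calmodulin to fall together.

Two changes are essential. First, his buffer abolishes the interaction, so both calmodulin lanes would be blank. He should omit EGTA and use 1 mM calcium from lysis through the last wash.

Second, he needs resting cultures for both treatments. These cells lose almost all KSR1-associated calmodulin about a minute into EGF stimulation. The drug prevents the loss and leaves the starting amount alone. Once the buffer is fixed, he will see more complex with drug, and without baselines he could mistake that for stronger binding. Signaling goes the other way, and he should expect whole-cell phospho-ERK to be roughly halved at five minutes.

His first run should map the response without drug, using a 16-hour serum starvation followed by 0, 1, 5 and 10 minutes of EGF at 100 ng/ml. A control IgG should accompany the KSR1 antibody.

His main run should have vehicle or 40 μM CGS9343B present for those 16 hours, with each treatment collected unstimulated and after 10 minutes of EGF. All four belong in the same run, performed independently at least three times. Extra dishes can supply the five-minute phospho-ERK samples. He should also show that pretreatment spares viability, protein abundance and the resting binding of MEK and ERK.

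For analysis, he should divide calmodulin by precipitated KSR1 and assign unstimulated vehicle a value of 1. Each stimulated value minus its own resting value will be close to −1 where the complex is lost and close to 0 where it is retained.

To assign the effect to calmodulin, he must first examine receptor phosphorylation in the inputs, since less of it would point to a block higher in the pathway. If it is preserved, he should try a structurally different antagonist.

He should proceed with calcium buffer and four conditions, predicting retained complex alongside weaker signaling.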